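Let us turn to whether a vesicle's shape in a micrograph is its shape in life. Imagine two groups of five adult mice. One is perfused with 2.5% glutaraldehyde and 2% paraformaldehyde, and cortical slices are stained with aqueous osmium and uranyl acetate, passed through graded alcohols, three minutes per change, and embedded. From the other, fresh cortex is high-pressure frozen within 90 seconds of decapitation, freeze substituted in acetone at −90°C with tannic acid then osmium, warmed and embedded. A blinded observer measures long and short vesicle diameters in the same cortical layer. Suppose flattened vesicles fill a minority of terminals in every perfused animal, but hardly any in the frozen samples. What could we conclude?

It helps to follow a vesicle along each route. In your perfused mice, it meets a strongly hypertonic fixative while its membrane can still respond osmotically, so it can lose water and buckle as the surrounding proteins are crosslinked. Osmium then stabilises that shape, alcohol removes the water and some lipid, and resin holds what remains. In the other group, it is immobilised within milliseconds and stabilised in the cold before warming.

Could the alcohols and embedding be responsible, rather than the aldehyde stage? They do cause shrinkage, but they act on membranes that are already osmicated, and the frozen vesicles also pass through solvent and resin. Flattening is also known to depend on the osmotic conditions during and just after aldehyde fixation. A later contribution is possible, but is less likely to be the main cause, and it would still mean that preparation produced the shape.

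Could the frozen route instead lose or round up naturally flat vesicles? Ninety seconds without circulation starts to stress the tissue, but it would have to transform nearly every vesicle in the affected terminals, including the resting pool, which is implausible. Only well-frozen tissue near the surface will be measurable, but that should not exclude one terminal class intermingled with others in the same layer. Finally, sectioning a sphere gives circles, and knife compression would distort neighbouring terminals alike, so neither explains a distinct flattened minority.

You could reasonably conclude that these vesicles are close to round in life and that conventional chemical preparation flattens them, most probably during aldehyde fixation and its accompanying osmotic stress, although your comparison does not isolate that step. The affected terminals are probably the inhibitory ones. Their flattening remains a useful marker of a real difference in how vesicles respond to preparation, without being their native shape.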